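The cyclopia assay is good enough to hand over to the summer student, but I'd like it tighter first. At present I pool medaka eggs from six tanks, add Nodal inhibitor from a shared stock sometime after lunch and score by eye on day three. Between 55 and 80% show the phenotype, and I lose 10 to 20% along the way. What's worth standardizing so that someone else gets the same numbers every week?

Standardize the stage at which the drug goes in first. Sensitivity to Nodal inhibition changes quickly through blastula and gastrula stages, so mixed-age eggs dosed sometime after lunch could explain much of your spread.

1. Collect at a fixed time, within about 30 minutes of spawning. Separate the eggs, discard unfertilized or damaged ones, and distribute each tank's eggs evenly across groups, recording the contributions.
2. Dose by stage. Blastula, Iwamatsu stage 10, is a sensible starting point at around 6.5 hours at 26 °C. Give the student a reference photo and have them remove stragglers. If your inhibitor is SB-505124, medaka dosed before the blastula stage can disintegrate, so young eggs may account for some of your losses.
3. Make your own stock and freeze single-use aliquots, enough for the summer, since a shared tube has an unknown history. Prepare the working solution fresh, with identical DMSO throughout, ideally 0.1%.
4. Fix the conditions, for example three dishes of 20 eggs in 5 mL, with the same medium recipe, exposure length and logged temperature. Remove dead eggs daily.
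5. Score at a defined control stage, once the eyes are pigmented. Use a photo key for normal, close-set, fused and absent eyes, decide which count as positive, and score coded images.
6. Record the numbers treated, dead and affected. Report cyclopia among survivors alongside mortality, because losing the worst embryos can look like a weaker effect.
7. Include a DMSO control every time and set a rule for repeating a run, such as control survival below 90%. Similar losses in controls point to eggs or handling, while extra losses with drug point to dose or early addition.

Before handing over, run half, one and two times your current dose at the chosen stage. Pick the lowest that gives near-maximal cyclopia with good survival, since the steep part of the curve magnifies small errors. Then do one run side by side and score each other's images.

Some scatter will remain. With 60 embryos and a true rate of 70%, sampling alone gives roughly 58 to 82%, so use about 150 if you need to stay within seven or eight points.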